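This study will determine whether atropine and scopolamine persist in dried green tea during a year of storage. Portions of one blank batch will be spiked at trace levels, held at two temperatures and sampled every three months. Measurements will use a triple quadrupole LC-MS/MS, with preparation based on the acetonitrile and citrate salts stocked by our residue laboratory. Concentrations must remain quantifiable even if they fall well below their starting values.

Standard QuEChERS practice is to wet a dry commodity first, but doing so markedly weakens tropane alkaloid signals from spiked tea. The neutral fraction of a base is 1/(1 + 10^(pKa − pH)). With pKa values near 9.8 for atropine and 7.6 for scopolamine, less than 1% of either is neutral at pH 5 to 5.5. The charged forms probably stay in the discarded water, and changing the detector cannot retrieve them. We will therefore extract without water.

1. We will add isotope-labeled standards to 2.5 g of dry powder.
2. We will add 20 mL of acetonitrile alone, vortex for one minute and shake for a full 30 minutes.
3. We will add about 1.6 g of magnesium sulfate, sodium chloride, trisodium citrate and disodium citrate (4:1:1:0.5), vortex for one minute and centrifuge at about 3,600 × g for five minutes.
4. We will clean 6 mL with 150 mg of primary secondary amine sorbent and 900 mg of magnesium sulfate, then centrifuge again.
5. We will evaporate 5 mL under nitrogen at 40 °C, reconstitute in 250 µL of methanol and filter.

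Because the evidence behind this choice is sparse, we will test wet and dry preparation before storage begins, holding the acetonitrile volume constant. Each will be assessed from raw areas for blank tea spiked before extraction (A), blank extract spiked afterward (B) and a solvent standard (C), all at the same nominal final concentration. A/B gives absolute recovery, and B/C below one indicates ion suppression. Water will be adopted only if these measurements favor it. Corrected recoveries will play no part in the choice, since they conceal losses shared by the internal standard.

Quantification limits will be established on our instrument. We will also extract contaminated reference material by both this procedure and acidified aqueous methanol, because fresh spikes may overstate how readily alkaloids are released.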